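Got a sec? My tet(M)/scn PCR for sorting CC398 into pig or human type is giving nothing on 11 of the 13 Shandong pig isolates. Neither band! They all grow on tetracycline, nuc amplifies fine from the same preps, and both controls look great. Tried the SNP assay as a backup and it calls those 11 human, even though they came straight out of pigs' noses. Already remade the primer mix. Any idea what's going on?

Your PCR is probably fine. My bet is that those 11 belong to China's regional animal-adapted CC398 clade, which typically lacks scn and gets its tetracycline resistance from tet(L) rather than tet(M). Both typing assays target the classic livestock clade of Europe and North America. The regional clade sits outside it, so no bands and a "human" SNP call are just what you would expect, and that call is not good evidence that they came from people. Lacking scn actually fits life in pigs.

Here is what I would do, in order:

1. Run tet(L) and tet(K) PCRs on the existing preps, with positive controls. A hit explains the growth on tetracycline, though it does not establish host origin by itself. Finding erm(B) and aac(6')-aph(2'') with tet(L) would add support, as they often share an island in this clade. If both tet PCRs are negative, confirm resistance with a 30 µg disc or an MIC, including a susceptible control.
2. Confirm that they really are CC398, if you have not already, using the sau1-hsdS1 PCR or MLST. This is the main alternative, because nuc only confirms the species. CC9 is common in Chinese pigs, usually lacks scn and often carries tet(L), and the SNP calls mean nothing outside CC398.
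3. Run tet(M) and scn singly on two or three isolates, using a second primer pair if you have one. A primer-site mismatch is less likely, but your controls would not reveal it.
4. If they are CC398, sequence all 13, or at least three or four of the odd ones from different farms, at about 50-fold coverage. Build a tree with Chinese pig and human genomes, including MSSA, and European livestock references. Clustering with Chinese animal isolates outside the classic clade would place them in the regional one, while scattering among human isolates would suggest spillover with loss of the scn phage.

There is no need to remake the primers again. Until you have the tree, record them as "tet(M) negative, scn negative, human-type SNPs, suspected regional livestock clade, unconfirmed", and keep them in the dataset, as dropping them could badly undercount livestock-associated CC398.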